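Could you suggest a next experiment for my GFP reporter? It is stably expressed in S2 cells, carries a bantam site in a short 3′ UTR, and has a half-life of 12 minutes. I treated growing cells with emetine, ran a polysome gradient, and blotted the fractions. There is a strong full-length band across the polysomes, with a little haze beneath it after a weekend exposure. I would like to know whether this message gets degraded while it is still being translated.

Repeat the experiment, but stop transcription about one half-life before adding emetine. Your cells keep making intact reporter, which swamps any fragments, and longer exposures darken both alike. A brief shutoff lets existing messages enter decay without being replaced.

1. Add actinomycin D to 5 µg/mL and wait 12 minutes.
2. Leave it in, add emetine to 100 µg/mL, and harvest ten minutes later.
3. Lyse in hypotonic buffer with 0.2% Triton X-100, clear, and run a 15–40% sucrose gradient.
4. Probe each end of the coding region separately. Shortened polysomal RNA seen only with the 3′ probe indicates decay following behind ribosomes.

Expect that first wait to cost about half your full-length signal. The timing rests on limited, qualitative evidence, so also try six minutes and emetine alone, keeping whichever gives the best fragment-to-full-length ratio with adequate signal.

Confirm that actinomycin D preserves the absorbance profile, that mutating the bantam site reduces fragments, and that substituting harringtonine (2 µg/mL, five minutes) for emetine shifts the RNA to lighter fractions. Don't calculate decay rates from these enriched samples.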